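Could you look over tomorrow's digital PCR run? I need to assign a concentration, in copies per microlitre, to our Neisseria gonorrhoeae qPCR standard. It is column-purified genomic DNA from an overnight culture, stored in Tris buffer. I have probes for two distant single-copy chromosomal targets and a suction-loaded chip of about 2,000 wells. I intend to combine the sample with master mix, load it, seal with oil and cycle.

Go ahead as planned. Premixing is a concern when counting intact gonococci, because the reagents can burst them and scatter their DNA before partitioning. That job calls for loading cells first, followed by mix and oil. Your standard is already purified DNA, so it has no cells to lose. Dilute it enough to leave plenty of negative wells, premix thoroughly, and include a no-template control. For each target, calculate mean copies per well as −ln(fraction of wells negative), divide by the well volume in microlitres, and multiply by the total dilution, including dilution into the mix.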